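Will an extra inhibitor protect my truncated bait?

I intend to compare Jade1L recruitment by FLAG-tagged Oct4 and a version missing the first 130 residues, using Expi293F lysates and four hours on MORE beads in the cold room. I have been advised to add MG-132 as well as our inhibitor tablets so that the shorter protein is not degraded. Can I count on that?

It is worth using, though protection is not guaranteed. This truncation appears to be lost from lysate during binding, which could pass for weak recruitment, and MG-132 appears to block that loss. How much is otherwise lost has not been established. Add 20 µg/mL with your tablets to all lysates, controls included, and to dilution and binding buffers. To confirm survival, blot whole reactions, beads included, for FLAG and Jade1L at zero and four hours. If FLAG still fades, try shorter binding or other inhibitors. If both hold, compare bound Jade1L relative to its input.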